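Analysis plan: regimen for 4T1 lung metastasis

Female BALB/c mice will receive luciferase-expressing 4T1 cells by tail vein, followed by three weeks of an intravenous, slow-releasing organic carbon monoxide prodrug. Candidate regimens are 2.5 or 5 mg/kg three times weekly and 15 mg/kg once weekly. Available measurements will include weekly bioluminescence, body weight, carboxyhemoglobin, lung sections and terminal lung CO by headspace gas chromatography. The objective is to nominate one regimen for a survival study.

The deciding comparison is metastatic growth under each regimen versus its CO-depleted product, matched for amount and timing. After a tolerability and carboxyhemoglobin check in healthy animals, all arms will run concurrently, starting with six mice each.

Generalized estimating equations, with mouse as the cluster, will estimate log(signal) = a + b×day + c×treatment + d×day×treatment, using natural logarithms. A regimen qualifies if it is tolerated, the upper 95% confidence limit for d is negative, and d is −0.033 per day or lower. We chose that threshold because it halves fold growth over three weeks. The lowest qualifying dose advances. The two schedules totaling 15 mg/kg weekly will be compared on the same endpoint. Histology and exploratory nuclear SP1 staining will provide supporting checks.

A qualifying regimen advances even if lung CO is unchanged. Untreated lung already holds substantial CO, whose variability can mask an effective exposure. By 16×(SD/difference)², resolving 1 pmol/mg at an SD of 1.5 would require about 36 mice per arm. Lung CO will therefore be summarized descriptively.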